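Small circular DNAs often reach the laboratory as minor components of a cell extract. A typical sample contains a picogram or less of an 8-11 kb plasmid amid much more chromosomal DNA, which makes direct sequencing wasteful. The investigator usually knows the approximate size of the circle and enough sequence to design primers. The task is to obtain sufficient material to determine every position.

Use PrimeSTAR GXL with two nonoverlapping, inward-facing primers spanning about 130 bp. Although the short product seems certain to outcompete anything longer, the reaction also yields the complete circle plus that span. Outward-facing primers are only slightly more efficient, and they conceal their binding sites under oligo sequence. The inward pair's long product carries each site twice, once as a terminal oligo and once internally. Isolate this band, sequence it and join the repeated ends, retaining the internal copies. Other enzymes and larger circles need checking with a known template first.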